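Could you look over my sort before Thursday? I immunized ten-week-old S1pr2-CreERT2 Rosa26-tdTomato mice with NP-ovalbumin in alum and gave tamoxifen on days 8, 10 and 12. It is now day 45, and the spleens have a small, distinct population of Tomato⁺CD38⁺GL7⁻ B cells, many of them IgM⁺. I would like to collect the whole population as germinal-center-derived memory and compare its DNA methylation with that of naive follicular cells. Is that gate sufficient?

A quick verdict that your labeled IgM⁺ cells are naive contaminants would throw away real memory. That worry comes from constitutive BAC Aicda-cre with a sensitive reporter, where developing B cells can acquire the label and carry it into the naive pool. Its extent varies between labs, so users of that strain should measure labeling in transitional cells and require further evidence of memory.

Your driver is S1pr2-CreERT2. Among B cells it marks mainly germinal center cells, and you activated it only during the response. You have no comparable stream of labeled naive cells, so your gate is appropriate.

1. Gate live, single CD19⁺B220⁺CD138⁻ cells, with CD3 in the dump because follicular helper T cells are labeled too.
2. Select CD38⁺GL7⁻ cells and collect all Tomato⁺ events, regardless of isotype.
3. Collect Tomato⁻IgD⁺ follicular cells from the same spleens for comparison.
4. Run your routine no-tamoxifen control and post-sort purity check.

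There is no need to require CD73, CD80 or PD-L2, which would only remove some of the cells you want.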